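A yeast biologist who sees normal protein import into peroxisomes naturally assumes that transport is intact. Yet the carrier Pex7 is so plentiful that a defective pathway can still deliver its cargo. The fault appears when carrier is cut about tenfold. Spare capacity in any process can hide what one component contributes.

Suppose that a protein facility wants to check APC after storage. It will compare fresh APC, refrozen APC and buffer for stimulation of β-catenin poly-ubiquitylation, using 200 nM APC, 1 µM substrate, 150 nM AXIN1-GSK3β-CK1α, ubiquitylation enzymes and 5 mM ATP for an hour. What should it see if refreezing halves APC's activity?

This test also has capacity to spare, with kinase in place of carrier. AXIN1's fully active kinases drive substantial ubiquitylation in the buffer tube, leaving fresh APC only slightly ahead. The damaged sample will fall within that narrow gap, and could be accepted or discarded on noise.

As in yeast, the abundant activity must be made scarce, here by partial GSK3 inhibition. Add about 5 µM CHIR-99021 to every tube before ATP, and stop at 30 minutes. The reaction continues at this dose, but fresh APC now stimulates it roughly sixfold. Verify that window, subtract the buffer tube's poly-ubiquitylated fraction from both others, and report the refrozen sample's gain as a proportion of the fresh sample's.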